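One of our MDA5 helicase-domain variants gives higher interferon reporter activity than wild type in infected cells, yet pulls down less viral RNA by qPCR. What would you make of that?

My best bet is that the variant is being activated by host RNA. Several gain-of-function MDA5 helicase variants respond to endogenous duplexes such as inverted Alu repeats, so they could signal strongly while carrying less viral RNA. The resulting interferon may also suppress the virus, leaving less to pull down.

The quickest test is a plasmid titration of variant and wild type in uninfected and infected cells, with a blot to compare at matched expression. Keep doses low, because overexpressed wild type signals by itself. High activity without virus means constitutive signalling. If an added RNA-binding mutation abolishes it, host RNA is the likely trigger, and if not, suspect RNA-independent activation.

Also check viral RNA in your existing inputs, and express recovery as percent input relative to recovered bait. If the deficit disappears, you had less virus or less protein. Repeating with about 1 µM ruxolitinib, or in MAVS knockout cells, should even out replication. If the deficit persists, poor ATP hydrolysis could be trapping the variant on host RNA, leaving little free for viral RNA. That seems to happen with RIG-I but is less certain for MDA5, so look for higher RNA yield and a raised 28S:18S ratio, and assay Alu-containing transcripts in the same eluates.

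If the extra activity strictly needs infection and inputs match, the variant may signal more efficiently per RNA bound, or its complexes may be lost during the prep. Blot the clarification pellet, since large filaments can sediment, and try crosslinking before lysis to catch RNA lost in washes. I wouldn't call it weaker binding without testing purified protein on long dsRNA, with and without ATP.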